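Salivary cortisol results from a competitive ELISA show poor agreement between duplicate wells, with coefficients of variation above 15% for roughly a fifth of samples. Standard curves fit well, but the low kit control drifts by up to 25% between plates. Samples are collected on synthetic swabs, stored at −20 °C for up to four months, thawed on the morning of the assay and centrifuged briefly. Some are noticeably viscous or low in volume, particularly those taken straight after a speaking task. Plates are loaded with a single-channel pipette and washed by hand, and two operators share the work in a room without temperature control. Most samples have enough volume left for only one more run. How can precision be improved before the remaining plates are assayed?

The poor duplicates most likely come from mucins making pipetting inaccurate, since well-fitting standards suggest basic technique is sound. Thaw completely, vortex and centrifuge for 15 minutes at 1,500 to 3,000 g, then transfer the supernatant and reverse pipette slowly. Dilute scant samples in assay diluent only if they will stay within range.

The control drift probably reflects timing and temperature. Preload samples into an uncoated plate and use a multichannel pipette for transfer, conjugate, substrate and stop solution. Warm reagents fully to room temperature, incubate sealed plates at the kit temperature in an incubator or insulated box, and use one kit lot and single-use control aliquots. Uneven washing could contribute to both problems, so standardize volumes and soak times, ideally with one operator.

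Before risking samples, check whether existing failures cluster by viscosity, operator, position or concentration. Near the detection limit, high CVs can reflect trivial absolute differences. Then run spare pooled saliva, comparing brief and full spins, with low controls loaded first and last. Improvement after spinning implicates mucins, a gradient suggests timing, and random scatter suggests washing or pipetting.

Proceed when duplicate CVs are below about 10% and between-plate CVs below 15%, keeping each participant's samples on one plate. If you cannot get there, send the remainder to a core laboratory.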